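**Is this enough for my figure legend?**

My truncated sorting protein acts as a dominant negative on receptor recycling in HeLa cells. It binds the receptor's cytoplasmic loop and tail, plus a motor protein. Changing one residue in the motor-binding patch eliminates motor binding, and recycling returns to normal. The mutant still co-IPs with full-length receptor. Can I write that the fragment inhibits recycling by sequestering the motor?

**Best answer:** That legend could blame the motor for an effect caused by losing a receptor contact. Your mutant might hang on by the tail alone and still give a convincing band.

Take the exact two fragments from your recycling assay and co-IP each with full-length receptor, receptor lacking the loop site, and receptor lacking the tail site. Removing the tail tests the loop contact, and vice versa, provided the unmutated fragment still binds. Credit the motor interaction only if both contacts survive. If one disappears, write that motor binding, that receptor contact, or both may be required.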